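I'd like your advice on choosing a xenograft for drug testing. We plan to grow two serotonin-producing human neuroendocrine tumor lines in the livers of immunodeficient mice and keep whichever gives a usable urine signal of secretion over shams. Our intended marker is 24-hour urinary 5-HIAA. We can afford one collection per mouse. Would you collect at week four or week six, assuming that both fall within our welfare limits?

A quick verdict from 5-HIAA could label a secreting line inactive at either time. In mice carrying engineered melanoma cells in the liver, this metabolite can remain near control levels despite raised urinary serotonin and enlarged right heart valves. That is only a risk for your xenografts, whose output and metabolism may differ. Results aren't consistent across labs either, so check both markers for each line.

Week six is reasonable because it allows more growth, but adding serotonin matters more than the date. Use about seven mice per line and seven concurrent shams. Measure serotonin, 5-HIAA and creatinine in each 24-hour collection, and spike some samples to establish that serotonin can be quantified. Compare log(serotonin/creatinine) with the shams, then repeat for 5-HIAA. Include burden-matched nonsecreting tumors if possible, since tumor load might contribute to a rise.

Where 5-HIAA increases clearly and reproducibly, use it. Where only serotonin increases, make that the primary marker and report both. Don't drop a line that shows neither until you have assayed serotonin in its culture supernatant and in right ventricular blood.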